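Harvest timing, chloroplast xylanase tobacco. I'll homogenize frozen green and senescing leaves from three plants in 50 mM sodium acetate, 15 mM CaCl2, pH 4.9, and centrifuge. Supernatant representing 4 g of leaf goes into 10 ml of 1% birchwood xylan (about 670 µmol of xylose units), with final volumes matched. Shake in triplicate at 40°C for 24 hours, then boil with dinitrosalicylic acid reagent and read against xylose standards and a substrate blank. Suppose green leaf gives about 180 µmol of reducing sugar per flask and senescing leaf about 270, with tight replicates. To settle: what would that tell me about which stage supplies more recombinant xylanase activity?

Dinitrosalicylic acid responds to any reducing sugar, and a substrate blank omits everything contributed by the leaf. The 90 µmol difference equals about 16 mg of hexose, or just 4 mg per gram of leaf. Tobacco leaves can contain roughly 1 to 10 mg of soluble sugar per gram, giving about 20 to 220 µmol per flask, and the amount changes with senescence. Leaf invertase, active near pH 4.9, will also convert sucrose to reducing sugars during incubation. Background could therefore explain the entire difference, with equally tight replicates.

Saturation is a second problem. If the signal did all come from xylan, it would represent 27% and 40% of the xylose units. An endoxylanase leaving mostly short oligomers would be approaching its limit, so a 24-hour yield would track enzyme quantity poorly.

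These numbers would not establish which stage supplies more recombinant activity. Desalt the extracts, incubate each with and without xylan, and run stage-matched untransformed leaves to measure native xylan hydrolysis. Then compare background-corrected initial rates per gram of leaf, using dilutions and short incubations that keep conversion to a few percent.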